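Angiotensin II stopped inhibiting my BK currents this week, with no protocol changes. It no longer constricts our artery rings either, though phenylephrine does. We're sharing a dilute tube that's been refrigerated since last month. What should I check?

Your angiotensin II has most likely gone off. Two different preparations have stopped responding to the same tube, and phenylephrine shows that the rings can still contract. Over weeks in the fridge, dilute peptide sticks to the tube walls and can degrade.

Make fresh stock from powder, or thaw an unused concentrated aliquot, and compare it with the old tube at 100 nM. Use separate rings that haven't seen angiotensin II that day, because tachyphylaxis can make good peptide look dead.

- If only the fresh solution works, discard the old tube and confirm that BK inhibition returns.
- If neither works, check the dilution arithmetic and try a new vial, ideally from another lot.
- If a new vial also fails, look for a change in the animals or vessel segment, since angiotensin responses vary much more between vessels than phenylephrine responses do.

For future stocks, dissolve at 1 mM in sterile water and freeze single-use aliquots in low-binding tubes at -20 or -80 °C. Dilute on the day, keep it on ice, and discard the leftovers. Adding 0.1% BSA to intermediate dilutions limits sticking, but include it in your vehicle control because albumin can affect BK activity.

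Flag recent experiments that used the old tube too, as its potency was probably falling before it failed outright.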